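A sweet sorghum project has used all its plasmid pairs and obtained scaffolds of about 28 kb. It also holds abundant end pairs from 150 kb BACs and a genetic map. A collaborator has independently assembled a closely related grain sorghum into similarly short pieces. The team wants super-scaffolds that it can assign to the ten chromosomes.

**Why should the BAC pairs wait?**

They link roughly every fifth scaffold. Even when abundant, they can leave neighbors in interleaved chains, inflating the assembly.

**What must come first?**

Align to the grain sorghum and join scaffolds that anchor uniquely and consecutively on one piece, with two supporting observations each. Borrow order and orientation, never bases, and check collinearity against the map. Then add BACs.

**How can such a broken draft help?**

Independent assemblies mostly break in different places, so its pieces bridge the team's gaps without new sequencing.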